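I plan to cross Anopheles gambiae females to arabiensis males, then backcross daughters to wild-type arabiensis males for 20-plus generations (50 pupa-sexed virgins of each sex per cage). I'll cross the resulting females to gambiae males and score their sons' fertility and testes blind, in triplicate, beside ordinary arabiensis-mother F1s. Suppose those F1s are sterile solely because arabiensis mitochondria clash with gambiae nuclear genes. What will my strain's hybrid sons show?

Fertility and testis development respond to the son's whole genotype, so the first step is to establish what differs between the groups. Mitochondria pass through the mother, and twenty backcrosses leave gambiae mitochondria in an essentially arabiensis nuclear background. Crossing these females to gambiae males gives sons with an arabiensis X, a gambiae Y and hybrid autosomes. They match ordinary arabiensis-mother F1s except for their cytoplasm.

Missexed arabiensis females entering with the males could restore arabiensis mitochondria and hide a rescue. One stray contributes roughly 2% of a generation's mothers. An illustrative sexing error of 0.5% per generation would replace roughly 10% of maternal lineages over twenty generations on average, with considerable drift. Erasing the rescue would require near-complete replacement, which is unlikely without much poorer sexing or a strong advantage for the strays. Partial replacement would give some sterile families among fertile ones. Sequencing a mitochondrial variant that distinguishes the two founder colonies would check this.

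Retained gambiae nuclear segments could also alter fertility, but unselected donor ancestry halves each generation, leaving too little to explain a strain-wide rescue. If mitochondria played no part, both groups would be equally sterile.

Under the stated supposition, the strain's hybrid sons should be fertile, with developed testes and mature sperm, while the ordinary F1s remain sterile. The sole cause of sterility, arabiensis mitochondria meeting gambiae nuclear genes, has been removed.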